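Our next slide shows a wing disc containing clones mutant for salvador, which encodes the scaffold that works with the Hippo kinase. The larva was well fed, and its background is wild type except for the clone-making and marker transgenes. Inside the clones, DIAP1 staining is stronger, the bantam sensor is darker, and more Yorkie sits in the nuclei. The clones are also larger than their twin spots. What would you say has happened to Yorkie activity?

It has gone up, and you are entitled to say so. Some of you are wary because you remember what happens when an experimenter changes TOR. Turn TOR up, and DIAP1 and bantam can both sink while Yorkie's transcriptional reporters hold steady. Turn it down, and Yorkie can gather in pouch nuclei while accomplishing less. In those experiments, you need reporters and sometimes enhancer occupancy to decide.

Now look at what we changed here. We removed a core Hippo pathway component in a normally nourished animal. Without Salvador, Warts is poorly activated, so Yorkie escapes inhibition, enters the nucleus and induces its targets. DIAP1 and bantam are useful measures of exactly this event.

So quantify them as you normally would. Outline each clone, subtract background, and divide its signal by that of nearby wild-type tissue. Average within each disc, repeat across animals, and compare with neutral control clones. More DIAP1 and less sensor fluorescence, meaning more bantam activity, support the conclusion that losing Salvador activates Yorkie.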